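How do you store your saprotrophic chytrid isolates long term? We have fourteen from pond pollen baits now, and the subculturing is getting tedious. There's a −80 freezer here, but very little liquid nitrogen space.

I'd cryopreserve them, with working stocks at −80 °C and two vials of each in liquid nitrogen. That's only 28 vials, and survival over years is more dependable in nitrogen. The usual starting point is the method used for Batrachochytrium, although recovery varies among saprotrophs.

1. Grow each isolate in its usual medium, such as PmTG, until you have plenty of young thalli and active zoospores. Old cultures freeze poorly.
2. Pellet gently and resuspend densely in broth containing 10% DMSO and 10% fetal calf serum. For isolates that cling to agar, freeze small, well-colonised pieces in the same mixture.
3. Make six to eight vials of 0.5 to 1 mL each, and cool them overnight at −80 °C in an isopropanol freezing container, which gives about 1 °C per minute. Then move the nitrogen vials across.
4. To revive, thaw quickly in a water bath at about 37 °C, removing the vial as the last ice melts. Dilute or wash out the DMSO promptly, and inoculate both broth and moist agar.
5. Test one vial per isolate after a week, again at six months, and then yearly. Allow two to three weeks for growth before calling it a failure, and keep subculturing until each isolate has passed its first thaw.

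If an isolate won't recover, try 10% glycerol instead, or freeze it on colonised sterile pollen. Adding sterile pollen and pond water at revival is also worth trying, since you know they grow on that.

For stubborn isolates, and to cut your workload straight away, keep freshly grown broth cultures in screw-capped tubes at 4 °C. Many chytrids then need transferring only about every three months, but check monthly at first because some dislike the cold. Freeze the rest soon, while passage numbers are low, and consider offering anything valuable to a collection such as CZEUM at the University of Michigan.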